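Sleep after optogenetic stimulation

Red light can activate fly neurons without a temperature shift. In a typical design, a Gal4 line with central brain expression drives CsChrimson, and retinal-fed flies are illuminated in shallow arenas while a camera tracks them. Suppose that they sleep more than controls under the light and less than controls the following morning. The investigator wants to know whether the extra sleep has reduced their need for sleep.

Repeat the experiment with and without tsh-Gal80 before inferring homeostasis. Light also reaches any labelled ventral nerve cord neurons, which could cause the later decrease while brain neurons induce sleep. Confirm by imaging that Gal80 removes cord expression and spares the target. For stimulation and recovery separately, subtract the controls' change from baseline from the experimental change, and test whether Gal80 alters it. Comparable induction without the decrease implicates tsh-expressing cells and argues against rebound. If both persist, homeostasis is merely possible. Evidence for such separation is limited, so check each driver.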